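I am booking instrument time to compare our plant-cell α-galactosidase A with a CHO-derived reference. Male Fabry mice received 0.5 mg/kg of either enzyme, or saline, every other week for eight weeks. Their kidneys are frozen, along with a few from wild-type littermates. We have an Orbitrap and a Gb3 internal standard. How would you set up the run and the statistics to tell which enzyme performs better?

Build the comparison around non-hydroxylated Gb3. Roughly half the Gb3 in these kidneys is likely to carry extra ceramide hydroxyls and resist both enzymes, so a grand total could make unequal products appear equivalent.

1. Scan protonated ions in positive mode over m/z 750–1600, extracting at 2 ppm. Cover C16 to C26 acyl chains, including unsaturated ones.
2. Use pooled extracts from saline and treated animals to lock the species list and assign classes before looking at groups. Ordinary d18:1/16:0, neutral mass 1023.67, is non-hydroxylated. Add 15.9949 Da once or twice for its hydroxylated counterparts.
3. Calculate three class sums for each kidney, adjusted for your standard and protein.
4. As the primary result, give the plant-to-CHO ratio of geometric means for the non-hydroxylated sum, with its confidence interval.
5. Tabulate 100 × treated/saline for each class and the total, since whatever resists is still stored.

The sharper discrimination is expected from arithmetic and has yet to be demonstrated, so check that your hydroxylated classes really stay near saline. Should both enzymes bring the responsive class down to wild type, repeat with less enzyme.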